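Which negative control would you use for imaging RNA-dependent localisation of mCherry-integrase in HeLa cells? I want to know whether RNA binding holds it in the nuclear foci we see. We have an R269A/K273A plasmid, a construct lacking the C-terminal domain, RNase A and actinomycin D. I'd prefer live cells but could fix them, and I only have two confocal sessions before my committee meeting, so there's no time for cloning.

Use R269A/K273A in the same mCherry backbone, imaged live beside wild type. It impairs RNA binding, whereas deleting the C-terminal domain also disrupts oligomerisation and nuclear import.

In session one, image both about 24 hours after transfection with identical settings. Compare the fraction of nuclear signal in foci across 30 or more cells each, matching nuclear brightness because expression level affects foci.

Use session two for a repeat plus an RNase test, since the mutations also impair binding to the nuclear protein INI1/SMARCB1 and could affect DNA binding. Permeabilise wild-type cells with 0.1% Triton for two minutes, incubate with or without 100 µg/ml RNase A for 15 minutes, then fix. Losing foci with both the mutant and RNase would strongly support RNA dependence. Losing them only with the mutant leaves INI1 or DNA as possible tethers.

Keep actinomycin D as a fallback if permeabilisation alone removes the foci, because it also reorganises nucleoli.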